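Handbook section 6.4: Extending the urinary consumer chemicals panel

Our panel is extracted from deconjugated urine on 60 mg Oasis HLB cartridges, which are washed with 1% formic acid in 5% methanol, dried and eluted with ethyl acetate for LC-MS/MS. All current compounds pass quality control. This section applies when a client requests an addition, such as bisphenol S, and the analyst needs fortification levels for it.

1. Compare HLB with another chemistry, such as Bond Elut Plexa, before choosing levels. Our conditions can lose some phenolic or acidic compounds almost entirely while existing controls pass. Evidence is limited, so test each addition.
2. Include the full panel, because polar neutrals can favor HLB just as strongly.
3. For each sorbent, run pooled urine as blanks, three pre-extraction spikes and three post-extraction spikes. Calculate recovery as 100 × pre area / post area, which cancels suppression. Use labeled bisphenol S, since urine often contains the native compound.
4. Analyze the load effluent, wash and a further ammoniated methanol eluate. The first two reveal poor retention, and the third reveals incomplete elution.
5. Remedy large losses with another sorbent or eluent, because heavier fortification does not help client samples. Give any remaining poor performers their own labeled standards.
6. Increase wash methanol five percentage points at a time for cleaner extracts, stopping before any compound declines.
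7. Check low-level precision and the matrix factor (post area / solvent standard area) in dilute and concentrated urine. Base levels on recovery × matrix factor, since both affect signal.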